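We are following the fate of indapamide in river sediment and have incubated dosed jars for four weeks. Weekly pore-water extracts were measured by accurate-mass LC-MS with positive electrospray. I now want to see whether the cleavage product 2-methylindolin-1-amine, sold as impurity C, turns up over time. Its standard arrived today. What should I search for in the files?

Search primarily for m/z 147.0917, and regard 149.1073 as a weak companion. This oxidation-prone amine can appear mostly as [M+H−2H]⁺, so the customary [M+H]⁺ search could overlook it. Few data underpin that choice, so spike fresh standard into pore-water extract and keep the ion that performs best.

Accept only peaks eluting with that standard. Your jars could also produce 2-methylindol-1-amine, whose protonated form shares the 147 ion's formula. Accurate mass cannot tell them apart, so compare retention times, ideally with standards of both.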